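## An exporter can look like an importer

When fed a coumarin, cultured plant cells overexpressing its exporter can hold more free coumarin than controls, so measuring only the intracellular parent gives the wrong transport direction. Control cells glycosylate over half the compound within an hour and store the products. Expect exporting cells to hold about fivefold less glycoside, with the difference mostly appearing as free compound in the medium. Measure parent plus conjugates in both cells and medium.

The cause of the raised free pool is unknown. Transporter in internal membranes might deliver glycosides to compartments that hydrolyse them, or the expressing cells might simply glycosylate more slowly or hydrolyse faster.

## Account for the whole pool

First compare fed and unfed cells by LC-MS to find conjugates. Each hexose adds 162.053 Da.

Match cell density and induction treatment between control and expressing cells, then feed substrate, starting with 20 µM for 60 minutes. Filter, and immediately freeze cells and medium. Extract cells in acidified methanol and quantify parent and conjugates in both fractions, calibrating glycosides against a standard such as fraxin.

Sum the moles in cells (C) and in medium (M). Calculate retention, C/(C + M), and recovery, (C + M)/amount added, because unequal losses can mimic transport.

## Separate transport from metabolism

Lower retention with more compound in the medium makes export the best bet. However, conjugation traps compound inside cells, so reduced conjugation also lowers retention.

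If conjugation is substantial and you lack independent evidence of direction, first try comparing conjugating and hydrolysing activities in lysates of both lines. Equal activities with lower retention support export without proving it, since lysis destroys compartments, while unequal activities call for an inactive-transporter control or a vesicle assay.

Silenced plants are a workable source of independent evidence. Under iron deficiency, which induces this exporter, expect silencing to reduce coumarin secretion and increase glycosides stored in roots. Whole-cell measurements cannot identify which chemical form crosses the membrane.

## How far this holds

The misleading rise occurs with heat-induced, tagged NtPDR3 in tobacco BY-2 cells fed fraxetin at the dose and time above. With other transporters, substrates or cells, check for conjugates before relying on the parent alone. Where metabolism is negligible, measuring the parent in cells and medium is enough.

By default, read direction from parent plus conjugates in both fractions, and treat lower retention as likely export until independent evidence confirms it.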